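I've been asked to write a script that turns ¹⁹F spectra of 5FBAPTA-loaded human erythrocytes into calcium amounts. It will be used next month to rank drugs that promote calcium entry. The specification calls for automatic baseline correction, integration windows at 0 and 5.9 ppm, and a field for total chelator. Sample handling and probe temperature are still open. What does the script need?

The standard two windows, F and B, would miss about a third of the calcium-dependent signal in warm lysates. Calcium entry also produces a broad peak, P, near 7.3 ppm, possibly complex bound to hemoglobin, which shows at 37 °C but not 20 °C. My baseline routine must spare it. I can reasonably treat it as bound, though I shouldn't advertise that as a gain in accuracy. I'll request washed, lysed samples recorded fully relaxed at 37 °C, flag anything else, and compute total chelator × (B + P)/(F + B + P).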